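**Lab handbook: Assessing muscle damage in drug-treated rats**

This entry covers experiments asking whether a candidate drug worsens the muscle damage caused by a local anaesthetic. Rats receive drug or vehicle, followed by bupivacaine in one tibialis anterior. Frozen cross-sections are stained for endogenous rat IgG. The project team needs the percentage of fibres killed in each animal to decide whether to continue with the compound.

IgG enters any fibre whose membrane becomes sufficiently permeable, including fibres that go on to recover. A drug that weakens membranes could therefore appear to kill far more muscle than it does. Evidence for widespread, survivable uptake after injury is thin and comes from autophagy-attenuated mice, so test for it in rats as follows.

1. Collect muscle on day 3 and around day 6, including uninjured controls for both arms. One harvest cannot establish fate.
2. Stain for IgG, laminin and nuclei, with H&E, embryonic myosin and dystrophin on adjacent sections. Use rabbit primaries and cross-adsorbed secondaries so that rat IgG cannot mimic internalised protein.
3. Scan entire sections, because uptake may extend well beyond the lesion.
4. Take the IgG threshold and normal size range from each arm's controls, since treatment may alter baseline size.
5. Classify fibres blind. This step matters most. Positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate are **leaky**. Positive fibres surrounded or invaded by cells, usually small or irregular, are **necrotic**. Normal-looking negative fibres are **undamaged**. Tally regenerating and ambiguous fibres separately. Internal dystrophin or nNOS cannot decide the class, because both can occur in leaky fibres.
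6. For each rat, calculate 100 × necrotic fibres / all fibres in the section, and likewise for leaky fibres, to keep death and permeability apart.
7. Record the infiltrated area and necrotic fibres per square millimetre within it, because leakiness can accompany extra necrosis. Higher density may mean more death or slower clearance.
8. Inspect the matching region at the later harvest. Full-sized, IgG-negative fibres with peripheral nuclei and sarcolemmal dystrophin support survival. Small, centrally nucleated fibres expressing embryonic myosin indicate replacement. IgG disappears either way.

If uptake stays within the infiltrated lesion, ordinary counting suffices. Without morphology or follow-up, report only increased permeability.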